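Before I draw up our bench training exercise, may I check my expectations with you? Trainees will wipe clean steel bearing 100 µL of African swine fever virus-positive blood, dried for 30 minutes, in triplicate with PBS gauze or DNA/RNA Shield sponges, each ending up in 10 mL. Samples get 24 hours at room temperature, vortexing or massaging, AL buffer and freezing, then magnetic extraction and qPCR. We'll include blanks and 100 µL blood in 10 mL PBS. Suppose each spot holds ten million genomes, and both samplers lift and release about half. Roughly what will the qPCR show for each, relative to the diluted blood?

Let's follow the ten million genomes. In the reference tube, they all enter 10 mL, giving a million per mL. On steel, half an hour of drying leaves the DNA essentially intact. We then leave half on the surface or in the sampler, so each eluate holds about 500,000 per mL. Liquid retained in the gauze or sponge costs us volume, but does not further lower the concentration of a well-mixed aliquot.

Next comes the day at room temperature. Could blood nucleases destroy the DNA in PBS? To add even one cycle, they would have to remove half the targets. Most genomes are protected inside very stable virions, and qPCR needs only a short intact stretch, so that is unlikely. Shield opens the virions but also inactivates nucleases. AL buffer and a single freeze should preserve the target in both.

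At extraction, could Shield hinder bead binding or carry over into the PCR? It is designed for compatibility with this kind of chaotropic purification, and the washes remove it along with haem from our 1% blood. With the kit's normal binding ratios, we should see little difference.

We therefore expect both samplers to give about half the copies of the diluted blood, roughly one Ct later, with negative blanks. For illustration, extracting 200 µL, eluting in 100 µL and amplifying 5 µL gives at most 10,000 copies per reference reaction and 5,000 per wipe reaction, roughly in the mid-to-high twenties for Ct. Trainees should find the two samplers indistinguishable within ordinary wiping scatter.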